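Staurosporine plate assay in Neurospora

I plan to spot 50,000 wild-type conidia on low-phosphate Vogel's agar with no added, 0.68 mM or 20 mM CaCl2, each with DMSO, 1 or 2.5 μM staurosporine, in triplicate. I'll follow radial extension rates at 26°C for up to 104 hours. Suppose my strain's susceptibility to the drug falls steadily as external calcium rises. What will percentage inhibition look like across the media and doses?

Consider what a conidium meets after landing on your agar. It hydrates, germinates over several hours and sends out hyphae whose tips depend on calcium. With none added, it still has its own stores and traces from the agar and other salts, and there is no chelator to remove them. At 20 mM, it pumps the excess out or into vacuoles, which wild-type Neurospora does well. The low phosphate limits precipitation, so the extra calcium should stay largely available. To spoil your comparison, either extreme would have to nearly stop growth by itself. Modest changes are much likelier, and each medium's own DMSO control accounts for those.

On drug plates, the spore meets staurosporine from the outset. Some germlings die or stall, and the survivors induce efflux and advance into fresh agar containing the same drug and calcium. Adaptation may narrow the differences later, but it is unlikely to reverse their order, so the growing front still reports the susceptibility you care about.

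Meanwhile, untreated hyphae can advance a few millimetres an hour and reach the edge of a standard dish in roughly a day or two. Comparing final diameters at 104 hours would understate inhibition, but you are measuring rates, so you only need readings taken before each colony reaches the wall.

Given your supposition, percentage inhibition should be highest with no added calcium, intermediate at 0.68 mM and lowest at 20 mM, with 2.5 μM inhibiting more than 1 μM in each medium. The strongest inhibition should therefore be at 2.5 μM without added calcium, and the weakest at 1 μM with 20 mM. Calculate it as 100 × (1 − treated rate/DMSO rate) within each medium. The gaps may compress where inhibition approaches zero or 100 per cent, but the overall ordering should hold.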